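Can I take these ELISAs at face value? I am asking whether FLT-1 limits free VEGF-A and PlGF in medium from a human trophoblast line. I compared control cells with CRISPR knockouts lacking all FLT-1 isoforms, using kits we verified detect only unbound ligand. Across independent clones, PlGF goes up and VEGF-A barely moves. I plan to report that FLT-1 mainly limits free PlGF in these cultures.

Yes, go ahead. A flat result can mislead when you block the receptor with an antibody, which may release one ligand and leave another bound. That design requires testing displacement from preformed complexes for each ligand. Your knockouts have no FLT-1 left to hold anything, so you can skip that test.

Normalize to cell number and report each knockout-to-control ratio with its confidence interval. The PlGF increase supports sequestration, while steady VEGF-A suggests either a small bound pool or quick removal of the extra free ligand.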